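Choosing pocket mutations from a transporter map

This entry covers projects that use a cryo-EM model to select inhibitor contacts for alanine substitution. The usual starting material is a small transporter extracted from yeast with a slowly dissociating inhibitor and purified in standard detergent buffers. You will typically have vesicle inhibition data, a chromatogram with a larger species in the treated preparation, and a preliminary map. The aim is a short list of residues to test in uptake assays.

Add inhibitor to the purified protein, and choose residues only from a map that shows it bound.

1. Give the final pool two hours on ice with 100 µM drug, exceeding the protein concentration. Even "irreversible" inhibitors supplied at extraction can be absent after drug-free purification, whereas late binding can occur without the gradient that stimulates it. Weak ligands instead need about 1–10 mM for the last hour and must stay in.
2. Examine the larger species for color, extra bands and host peptides. A drug-induced shift may reflect a captured host complex, so it establishes neither occupancy nor self-association.
3. Retain early dosing as well if it yields a uniform complex, because extra mass helps alignment. Check the partner by colocalization and co-immunoprecipitation, and assess distortion against partner-free structures.
4. Image aliquots with and without late drug, starting the latter from an empty resting-state model. Evidence is narrow and other labs' outcomes differ, so each target needs this control.
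5. Order primers for residues touching clear ligand density. Contacts inferred from an empty pocket can misdirect the mutagenesis.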